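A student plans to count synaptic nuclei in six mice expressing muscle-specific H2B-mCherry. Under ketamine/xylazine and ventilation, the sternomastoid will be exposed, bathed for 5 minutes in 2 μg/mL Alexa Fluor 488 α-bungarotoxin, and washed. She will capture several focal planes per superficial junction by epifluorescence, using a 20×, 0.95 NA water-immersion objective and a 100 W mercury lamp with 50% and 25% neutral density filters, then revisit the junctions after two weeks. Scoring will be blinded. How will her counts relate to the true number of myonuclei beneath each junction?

The main thing in her favour is that the label separates the nuclei she wants from their neighbours. Terminal Schwann cells and fibroblasts crowd the junction and would confuse a general DNA stain, but muscle-specific H2B-mCherry leaves them dark. The bungarotoxin outlines the endplate, and this brief exposure should label it while leaving enough receptors free for transmission.

I did consider whether the mercury lamp could bleach the mCherry before she finishes. To alter a count, it would have to take a bright, compact nucleus almost down to background. Her two filters together pass 12.5% of the light, and several focal planes should need only seconds of exposure, plus some focusing time. Histone-bound mCherry is concentrated and reasonably photostable, so any fading should be modest, and even a halving of brightness would leave nuclei countable. Shuttering between captures is sufficient, and two weeks allows some replenishment before the second session.

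The other concern is that epifluorescence could merge overlapping nuclei or include ones from a different depth. However, myonuclei are roughly 5 to 10 μm across, and a junction usually has only a handful, spread in a shallow layer beneath the receptors. A 0.95 NA objective resolves well under a micrometre laterally and a few micrometres in depth at a superficial junction. Focusing through should therefore separate most touching nuclei and exclude those on the far side of the fibre, which lie tens of micrometres deeper. An occasional tight pair or a junction curving around the fibre's edge could put her out by one.

Her counts should closely match the true number of myonuclei beneath each junction, typically around three to six, with at most a slight undercount in crowded clusters. If she chooses junctions seen face on and uses a consistent rule for overlap with the receptor outline, the counts should be equally reliable at the two-week revisit.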